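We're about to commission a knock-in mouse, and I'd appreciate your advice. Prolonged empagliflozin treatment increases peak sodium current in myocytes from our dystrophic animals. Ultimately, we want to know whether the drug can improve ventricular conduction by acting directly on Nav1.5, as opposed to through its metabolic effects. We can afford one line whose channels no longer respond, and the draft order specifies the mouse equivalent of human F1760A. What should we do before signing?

Make the Y1767A equivalent your leading candidate, and test it in cells before ordering. F1760's reputation comes from acute block, which does not reliably predict chronic enhancement. Mexiletine still boosts F1760A current, and empagliflozin may retain some effect, whereas Y1767A abolishes enhancement by both. If your mouse's channels remained responsive, you could mistakenly credit better conduction to metabolism.

Locate both positions by alignment and express the mouse mutants alongside wild type. Share each transfection between empagliflozin and vehicle for 24 hours, allowing for serum binding: free drug equals total drug times the unbound fraction. Wash, then record in about 15 mM sodium from −140 mV, checking availability.

Choose the allele whose treated-to-vehicle density ratio is near one while wild type responds, backed by a construct-by-treatment interaction with cells nested in transfections. Plan numbers for a modest gain, perhaps 40%.

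The mutant evidence is thin, so try several concentrations and check baseline expression and gating, which could themselves alter conduction. Finally, keep the dystrophic background, because healthy adult myocytes may offer no enhancement to lose.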